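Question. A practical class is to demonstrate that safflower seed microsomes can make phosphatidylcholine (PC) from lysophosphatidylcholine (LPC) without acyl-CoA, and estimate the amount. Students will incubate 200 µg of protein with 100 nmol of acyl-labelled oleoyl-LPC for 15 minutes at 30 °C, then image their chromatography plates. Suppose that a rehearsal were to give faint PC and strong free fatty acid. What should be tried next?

Model answer. The recipe relies on one lavish supply of starting material. Many processes have an optimum beyond which unwanted outcomes take over, so a disappointing result may call for less input. Polymer coatings on implants illustrate this. A very thin layer can prevent scarring, whereas a thick one can worsen it, probably through roughness.

The input here is 500 nmol of LPC per mg, against a native content near 14. Although thinly documented and unexplained, a shift toward free fatty acid is associated with large LPC excesses in these membranes. The instructor might therefore discard good microsomes, or add still more substrate.

First quantify the batch's native LPC, E, which should be near 2.8 nmol per tube. Rehearse again at 0.5, 1, 2 and 5 times E. If dose is responsible, PC's share should recover near E. Give the class an addition, A, at or just under E, with enough specific activity for clear bands. Have students resolve diacylglycerol too and include it as a probable product of new PC. They should multiply stock specific activity by A/(A + E), or their amounts will be about half the true values.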